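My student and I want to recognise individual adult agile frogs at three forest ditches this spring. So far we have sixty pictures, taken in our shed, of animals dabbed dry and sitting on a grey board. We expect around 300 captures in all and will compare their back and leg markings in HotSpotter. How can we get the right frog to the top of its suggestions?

Pictures like yours arise from light striking uneven skin, so they record shadows alongside pigment, even after drying and shading. HotSpotter matches both, while sitting conceals the leg pattern. Instead, briefly immerse each rinsed frog in shallow, clean water in a plain container, which removes most shadow and gloss. Have your student hold its ankles and gently bring the legs back, slightly flexed and untwisted, so that the same bands always show. Shoot straight down through still, shaded water without flash. Experience beyond one population is lacking, so check the ranks of confirmed recaptures.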